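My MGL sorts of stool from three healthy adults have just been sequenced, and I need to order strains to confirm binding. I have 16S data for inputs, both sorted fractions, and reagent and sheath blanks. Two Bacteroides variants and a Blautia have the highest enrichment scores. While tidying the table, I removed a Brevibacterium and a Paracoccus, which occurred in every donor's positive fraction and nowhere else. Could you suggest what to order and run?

Order the species matching the Brevibacterium and Paracoccus variants along with your top scorers. Sorting can expose binders too rare to detect in stool, and even skin or environmental strays may bind MGL specifically. Keep both outside the ranking, because zero input reads give no usable ratio. Stain pure cultures at your sorting concentration, and require the signal to drop with 100 mM GalNAc and, separately, 10 mM EGTA. Evidence on such candidates is limited, so let these assays decide. A positive establishes binding, while residence in your donors needs its own evidence.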